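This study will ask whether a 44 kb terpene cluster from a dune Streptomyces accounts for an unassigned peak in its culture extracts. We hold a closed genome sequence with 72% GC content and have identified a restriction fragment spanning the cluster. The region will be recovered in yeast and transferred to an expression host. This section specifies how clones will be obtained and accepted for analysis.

Homology arms of approximately 1 kb will flank the entire pADH1-URA3 cassette, and the vector will be linearized between promoter and gene. Plating on 5-FOA with backbone selection will then remove end-joined vector while sparing recombinants, which lose the cassette. We will avoid internal hooks because that position accommodates only about 130 bp, and such brief homology may yield no captures. Long arms without counter-selection would give mostly empty vector. Because success rates are poorly established, acceptance will require positive PCRs at both ends and the midpoint, plus the predicted restriction pattern.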